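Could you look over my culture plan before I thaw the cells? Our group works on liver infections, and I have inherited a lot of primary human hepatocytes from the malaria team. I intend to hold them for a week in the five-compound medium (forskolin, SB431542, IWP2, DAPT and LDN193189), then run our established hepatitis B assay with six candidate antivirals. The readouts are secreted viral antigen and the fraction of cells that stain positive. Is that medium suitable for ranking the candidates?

Yes, keep it. That mixture disappoints when the goal is numerous, large P. falciparum schizonts, because well-differentiated cells do not guarantee good parasite growth. Additives then need choosing individually. Your assay uses hepatitis B, which this cocktail is known to support, so you have no reason to rebuild it.

Use the same medium in every well, and run a dilution series of each candidate alongside vehicle, uninfected and reference-inhibitor controls. Measure viability in parallel so that toxicity is not mistaken for antiviral activity, then rank the candidates by potency and selectivity.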